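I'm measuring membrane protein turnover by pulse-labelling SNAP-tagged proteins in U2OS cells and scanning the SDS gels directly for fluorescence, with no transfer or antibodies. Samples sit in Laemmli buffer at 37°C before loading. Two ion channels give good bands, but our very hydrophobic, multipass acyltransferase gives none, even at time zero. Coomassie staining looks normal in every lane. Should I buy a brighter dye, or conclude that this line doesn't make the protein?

Try room-temperature preparation before doing either. Even 37°C may aggregate your enzyme while leaving the channels unaffected, and protein that cannot enter the gel gives no band with any detector. Label fresh cells, digest the washed pellet with DNase I, and add an equal volume of room-temperature 2× Laemmli buffer. Give half 45 minutes at room temperature and half the same time at 37°C. Scan equal loads at high sensitivity alongside identically labelled and treated untagged cells. Precedent is sparse, so let the clearer specific band decide your temperature.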